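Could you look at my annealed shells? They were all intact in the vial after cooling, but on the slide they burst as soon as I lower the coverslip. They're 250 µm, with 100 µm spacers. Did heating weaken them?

The coverslip is almost certainly crushing them, since 250 µm shells can't fit in a 100 µm gap. They were intact after cooling, so there's no reason to blame the heating.

Use spacers of about 400 to 500 µm, either by stacking four or five of your current ones or with a 0.5 mm silicone gasket. A cavity slide of similar depth also works. Transfer fresh shells with a wide-bore or cut tip, add enough of their own solution to fill the gap, and lower the coverslip gently from one edge. For more than a few minutes of viewing, seal the edges with vacuum grease so the sample doesn't dry.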